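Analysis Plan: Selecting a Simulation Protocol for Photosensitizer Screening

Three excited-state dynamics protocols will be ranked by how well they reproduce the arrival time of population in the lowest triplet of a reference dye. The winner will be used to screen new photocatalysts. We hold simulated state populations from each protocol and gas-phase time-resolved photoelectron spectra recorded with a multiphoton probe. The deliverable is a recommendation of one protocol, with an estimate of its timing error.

A photoelectron spectrum reports a state efficiently only when the probe can reach the cation state that retains its hole. A long-lived intermediate with a deep hole can therefore go unrecorded. Ranking directly against the fitted arrival time could reward a protocol for being wrongly fast.

We will validate the benchmark first. Each populated state will be assigned a dominant configuration, and triplets lacking a low-lying singlet counterpart will be flagged. Removing the excited electron will define the correlated cation. Available electron energy will be estimated as total probe energy minus the excited-to-cation gap, evaluated at the excited state's geometry.

Any negative or borderline result will suspend the ranking. Since this criterion does not prove that a step is hidden, we will seek extreme-ultraviolet spectra at high binding energies. Transient absorption at the same pump wavelength, in an alkane and a second solvent, will test for accumulation and help assess cooling. Solution constants will not serve as gas-phase targets.

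Protocols will then be scored against corroborated gas-phase times. If every channel is comfortably accessible, scoring will proceed after checking spectral overlap.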